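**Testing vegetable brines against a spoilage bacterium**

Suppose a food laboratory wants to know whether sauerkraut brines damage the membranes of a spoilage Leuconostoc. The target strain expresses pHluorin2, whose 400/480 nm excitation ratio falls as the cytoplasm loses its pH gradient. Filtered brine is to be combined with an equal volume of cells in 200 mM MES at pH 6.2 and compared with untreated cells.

Two fluorescence readings yield a ratio whether or not the peaks they represent still exist. Acidic, lactate-rich samples can dim pHluorin2 and abolish both peaks despite this much buffer. That loss, and its prevention by neutralization, are established in Listeria innocua exposed to supernatant from one nisin-producing Lactococcus lactis strain. Leuconostoc in brine needs its own check.

Divide the most acidic brines, including ones with and without bacteriocin. Bring one portion to pH 6.2 with 1 M NaOH and give the other the same volume of water. Incubate with cells for 30 minutes beside medium and permeabilized controls, then scan excitation and measure well pH. Failed controls or collapsed neutralized portions call for troubleshooting. If raw portions retain both peaks and match their partners in ratio and pH, the buffer suffices up to that acid load. Otherwise, neutralize every brine.

In routine work, record 520 nm emission at 400, 440 and 480 nm excitation, and require F440 < (F400 + F480)/2 as evidence of a trough. A failing brine may still be active, so assay it again at pH 6.2.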